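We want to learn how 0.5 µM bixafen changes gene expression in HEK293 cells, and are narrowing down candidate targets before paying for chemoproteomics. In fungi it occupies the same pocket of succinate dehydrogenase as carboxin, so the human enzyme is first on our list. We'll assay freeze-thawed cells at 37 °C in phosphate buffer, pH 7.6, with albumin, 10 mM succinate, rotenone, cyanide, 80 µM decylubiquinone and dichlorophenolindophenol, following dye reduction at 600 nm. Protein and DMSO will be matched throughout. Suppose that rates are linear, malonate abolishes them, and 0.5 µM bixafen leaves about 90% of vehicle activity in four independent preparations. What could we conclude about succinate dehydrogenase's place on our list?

The assay leaves 90% of activity at 0.5 µM bixafen, which for simple inhibition puts the half-inhibitory concentration near 4.5 µM in this cuvette. Whether that number carries over to cells depends on what bixafen is competing against.

The carboxin pocket is where ubiquinone binds, and the assay supplies 80 µM of a ubiquinone analogue. If its Michaelis constant is a few micromolar and inhibition is largely competitive, the apparent potency is weakened roughly twentyfold to fortyfold. The same result would then fit an inhibition constant of 0.1 to 0.2 µM, and a loss of more than half the activity wherever quinone is only half saturating.

Cells have their own competing ubiquinone, concentrated in the membrane and partly reduced, so they might be equally protected. However, nothing makes 80 µM decylubiquinone equivalent to that pool. Albumin also binds both lipophilic compounds, which makes my estimate loose and the free bixafen concentration uncertain.

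The other worries are smaller. Malonate sensitivity shows that dye reduction depends on succinate dehydrogenase, although malonate acts at the succinate site and says nothing about quinone competition. Saturating succinate should not displace bixafen from a separate pocket. Linear rates argue against substrate depletion or inhibition still developing during the read, and matching protein and DMSO removes those as explanations. Four preparations make the 90% credible, but all four share the same quinone excess.

The result would therefore show weak inhibition under these conditions, while fitting either negligible or substantial inhibition in culture. Partial inhibition could matter, because the succinate pool turns over within minutes and has hours to shift before gene expression is measured.

I would keep succinate dehydrogenase first on the list, as an unconfirmed candidate. Before paying for chemoproteomics, I would measure the succinate to fumarate ratio in intact cells given 0.5 µM bixafen in the medium used for the expression work, with atpenin A5 as the positive control. I am confident that this assay cannot exclude the enzyme, though much less sure that it will prove responsible.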